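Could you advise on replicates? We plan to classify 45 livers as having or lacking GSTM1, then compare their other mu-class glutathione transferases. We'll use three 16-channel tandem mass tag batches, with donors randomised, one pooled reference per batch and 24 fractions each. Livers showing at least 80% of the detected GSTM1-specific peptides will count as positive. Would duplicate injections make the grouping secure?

Most people would worry about sampling too few peptides, but 24 fractions should give ample depth for this enzyme. What matters more is that samples with and without the target will be mixed before they are measured. When signals are read together, a little from one source can register under another. Repeating the measurement repeats that error.

In your batches, positive livers will supply the peptides that get identified, and negative channels can acquire reporter signal for them, probably through co-isolation and reporter ion interference. In other material, negative channels can show roughly nine tenths of the detected peptides from proteins they lack. A liver without GSTM1 could therefore pass your cutoff in both injections, and your negative group could all but vanish.

Coverage cannot establish presence in a mixed batch, so spend the effort on controls before duplicates. Put livers with a confirmed homozygous deletion in every batch, even though that means a fourth batch. Compare each donor's intensities with theirs, peptide by peptide, using only sequences exclusive to GSTM1. Positives may be around ninefold stronger, but allow for a gap of only two- to threefold in a poor batch or for weak peptides. Leave borderline donors unassigned.

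Separate runs would let you use coverage together with abundance, reading patchy traces as probable absence, although even there two unique peptides would not suffice. If you keep the tags, reserve the negative channels now and schedule genotyping or a specific antibody test to confirm the groups.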